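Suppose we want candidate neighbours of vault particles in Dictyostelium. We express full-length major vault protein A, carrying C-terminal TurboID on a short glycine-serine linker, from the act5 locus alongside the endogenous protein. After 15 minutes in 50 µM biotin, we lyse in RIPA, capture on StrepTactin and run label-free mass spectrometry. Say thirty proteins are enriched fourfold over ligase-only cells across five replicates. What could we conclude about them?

TurboID is mostly used in mammalian cells, and it relies on available ATP and biotin, a workable temperature and a fusion that goes where the native protein goes. Dictyostelium grows at about 22 °C, but TurboID remains active there, so 15 minutes in 50 µM biotin is reasonable. Naturally biotinylated carboxylases will be captured from both strains and should largely cancel.

The fusion deserves more thought, because dozens of major vault protein C-termini converge at each cap. A bulky ligase could hinder assembly and leave free subunits to do the labelling. For that to dominate, much of the active fusion would have to remain outside particles. Vaults tolerate C-terminal additions, however, and the flexible linker and untagged endogenous subunits should ease crowding by allowing mixed shells. Substantial incorporation is therefore likelier than exclusion. Finding the fusion in the high-speed pellet with native vaults would confirm it.

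Geometry limits coverage. Labelling reaches roughly 10 nm, whereas a vault is about 70 nm long, so the experiment favours proteins near the caps and may miss those at the waist. This weakens conclusions from absent proteins without undermining the enriched ones.

The thirty proteins can reasonably be called candidate vault neighbours, having been labelled preferentially by the fusion in living cells compared with free ligase. Recovery of major vault protein B would support that reading. The list may include shell components, cargo, transient contacts and a few partners of unassembled protein, and it does not by itself establish direct binding or a shared function.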